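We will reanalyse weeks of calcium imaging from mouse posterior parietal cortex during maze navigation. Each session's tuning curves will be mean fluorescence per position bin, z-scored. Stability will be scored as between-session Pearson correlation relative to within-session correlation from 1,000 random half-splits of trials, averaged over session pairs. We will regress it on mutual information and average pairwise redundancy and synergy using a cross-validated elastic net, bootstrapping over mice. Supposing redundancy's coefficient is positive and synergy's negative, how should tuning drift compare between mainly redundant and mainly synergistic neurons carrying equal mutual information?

A higher stability score means less drift. Because mutual information is in the model, a positive redundancy coefficient and a negative synergy coefficient predict that, among equally informative neurons, the mainly redundant ones will keep their position tuning better across sessions.

Could the stability formula produce that pattern by itself? It would have to score the two kinds of neuron differently even when their tuning changed equally. The most likely route is noise, since an unreliable neuron correlates poorly between days even if its true tuning is fixed. However, noise also lowers the within-session correlation, so using that as the reference largely removes the penalty. The correction is imperfect because half-splits contain fewer trials than whole sessions, which somewhat flatters noisy cells. But comparing at equal mutual information already roughly matches signal quality, leaving little room for that residual to separate the groups.

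Differences in brightness or baseline do not offer another route, because Pearson correlation ignores scale and offset. The score falls when a field moves or the curve changes shape, and those are the changes we mean by tuning drift. Redundancy and synergy, meanwhile, describe how pairs of neurons carry information within a session, and neither enters the formula for how one neuron's curve persists to another day. A different reasonable measure of curve similarity could change the size of the coefficients, but there is no evident reason for it to reverse their signs.

The straightforward reading therefore holds, with the bootstrap over mice indicating how precisely the association is estimated. At equal mutual information, mainly redundant neurons should drift less over the weeks, and mainly synergistic neurons should drift more.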